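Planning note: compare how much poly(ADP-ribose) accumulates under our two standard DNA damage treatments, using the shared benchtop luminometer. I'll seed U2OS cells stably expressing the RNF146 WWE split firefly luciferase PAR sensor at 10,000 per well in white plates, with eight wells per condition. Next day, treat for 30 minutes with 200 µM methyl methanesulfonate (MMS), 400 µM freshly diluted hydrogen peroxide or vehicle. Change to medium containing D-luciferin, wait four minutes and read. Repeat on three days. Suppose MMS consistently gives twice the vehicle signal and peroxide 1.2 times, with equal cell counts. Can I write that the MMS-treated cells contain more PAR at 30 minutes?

What I would have measured is light from reassembled firefly luciferase in living cells. That depends on PAR bringing the two halves together, but also on luciferin, oxygen, ATP and an undamaged enzyme. To rank PAR from it, I need the light per assembled sensor to be similar under both treatments.

Equal counts dispose of cell loss, and eight wells on three days make noise an unlikely explanation. Thirty minutes leaves little time for differences in sensor expression. The same medium change and four-minute wait should give comparable substrate access, and removing the peroxide limits direct interference with luciferin.

The medium change does not promptly restore the cells' metabolism, however. Peroxide at 400 µM can strongly activate PARP1, draining NAD and then ATP, and it also inhibits glycolysis by oxidizing GAPDH. Both can happen within thirty minutes, and the luciferase itself may suffer oxidative damage. I would expect 200 µM MMS to disturb ATP much less, although I am estimating that for these cells. If peroxide halved the light per sensor, its 1.2-fold signal would correspond to 2.4-fold, reversing my ranking. Repeats would reproduce that bias faithfully.

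The ranking could still be right, since peroxide-induced PAR often peaks early and is degraded quickly by PARG. But a PAR pulse that has subsided and abundant PAR in an ATP-depleted cell would both look dim, and these readings cannot separate them.

The risk of a reversed ranking is too substantial for me to write that MMS-treated cells contain more PAR. I can report a higher sensor signal, and I will base the PAR claim on an anti-PAR blot of identically treated cells at thirty minutes, lysed with PARP and PARG inhibitors present.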